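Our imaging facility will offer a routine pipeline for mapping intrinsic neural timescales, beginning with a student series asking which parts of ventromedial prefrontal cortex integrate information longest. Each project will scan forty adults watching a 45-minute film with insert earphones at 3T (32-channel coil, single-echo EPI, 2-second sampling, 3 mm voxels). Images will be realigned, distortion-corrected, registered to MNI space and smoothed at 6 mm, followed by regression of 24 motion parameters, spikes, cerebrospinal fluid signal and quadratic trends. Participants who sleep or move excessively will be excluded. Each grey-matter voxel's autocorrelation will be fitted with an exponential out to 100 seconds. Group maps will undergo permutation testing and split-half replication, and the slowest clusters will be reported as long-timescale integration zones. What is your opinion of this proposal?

The quantity being mapped is the slowness of the voxel signal, so I am wondering what besides neural integration could make ventromedial prefrontal cortex look slow.

Two-second sampling and haemodynamic blurring obscure fast dynamics, but they still permit comparisons over many seconds. Forty-five minutes gives noisy estimates at the longest lags, although forty participants should make a group map workable. Sleep and gross movement are addressed. The film contributes its own temporal structure, so these would be timescales during viewing, which still suits a question about integration.

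The location is more troubling. This cortex lies beside air-filled sinuses, where steep field gradients cause dropout and make single-echo intensity very sensitive to small changes. Over a long scan, scanner heating, gradual head settling and altered breathing can all produce slow local signal wander. Distortion correction repositions signal without removing those fluctuations. Quadratic trends remove only the broadest drift, leaving variation over several minutes, while motion and cerebrospinal fluid regressors capture local field effects only partly.

That residual wander would lift the autocorrelation tail, and an exponential fitted out to 100 seconds could turn it into a long time constant. Where thermal noise dominates, dropout could instead shorten the estimate. Either way, the ranking could follow distance from the sinuses. Because participants share that anatomy, the pattern could pass both permutation testing and split-half replication. Aggressive high-pass filtering is an unattractive remedy because it would also remove the slow neural activity being sought.

I think there is a substantial risk of labelling susceptibility artefacts as integration zones, and I am confident enough to hold back routine release for two changes. I would acquire multi-echo data and remove components lacking the echo-time dependence of BOLD signal. I would also require candidate clusters to remain slow in lagged correlations between participants watching the same film, since individual drift and breathing should mostly not align with it. Clusters failing that check would remain slow signals of uncertain origin.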